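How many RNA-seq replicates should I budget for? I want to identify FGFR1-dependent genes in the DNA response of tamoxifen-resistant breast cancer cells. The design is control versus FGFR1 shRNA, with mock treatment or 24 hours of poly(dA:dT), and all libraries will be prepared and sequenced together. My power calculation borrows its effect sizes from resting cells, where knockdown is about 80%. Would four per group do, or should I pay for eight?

Best answer. Library batch effects usually dominate these threads, but you are processing everything together.

Your calculation does assume that the perturbation is equally strong in both conditions. When a treatment erodes a perturbation, downstream differences can shrink with it, and more samples won't bring them back. If FGFR1 recovers in your stimulated knockdown cells, the gene list may be misleadingly short. Genes that differ only at rest could even be misread as escaping FGFR1 control during DNA sensing.

This can happen in your system. A day of poly(dA:dT) can restore some or all of the silenced FGFR1 mRNA, although control cells show no induction. The reason isn't known and the evidence is narrow, so find out for your line before choosing a number.

Run a qPCR pilot with all four groups, harvested at 24 hours. Test the shRNA-by-stimulus interaction on FGFR1 ΔCq, and plot everything against mock controls to see which line moves. If depletion holds, use your power calculation, and check FGFR1 again in the sequenced samples. If it rebounds, put the money for extra replicates into knockout cells.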